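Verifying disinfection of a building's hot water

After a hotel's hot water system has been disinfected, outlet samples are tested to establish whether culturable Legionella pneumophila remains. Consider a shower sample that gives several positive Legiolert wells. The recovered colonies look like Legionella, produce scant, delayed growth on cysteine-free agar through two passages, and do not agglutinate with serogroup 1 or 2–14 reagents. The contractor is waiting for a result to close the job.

This result should be issued as presumptive L. pneumophila, and it does not support clearance. Conventional rules would reject the isolate twice over, but weak cysteine-independent growth and negative latex can occur together in true L. pneumophila. Further passages cannot establish identity. The behavior is known from limited groundwater evidence, and whether it occurs in a given hot water system must be checked by identifying the isolates.

Pellet 1 mL of positive well fluid for two minutes at 13,000 × g, take it up in 200 µL of water, and hold it at 95°C for ten minutes. Test 1 µL in a 10 µL mip qPCR. Duplicate MALDI-MS of a colony is an alternative, provided that at least one score exceeds 2.00. Identification by either method confirms the species. After disinfection, identifying a colony is particularly useful, because qPCR does not itself show viability.

A false positive is declared only when the other positive wells and dilution trays also fail species-level testing. Where a prescribed method requires cysteine dependence, that result is reported alongside the identification.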